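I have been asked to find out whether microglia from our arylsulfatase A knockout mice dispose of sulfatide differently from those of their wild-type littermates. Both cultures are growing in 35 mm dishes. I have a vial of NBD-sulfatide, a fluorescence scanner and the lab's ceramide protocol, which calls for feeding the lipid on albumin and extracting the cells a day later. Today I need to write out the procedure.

The detail that matters is that sulfatide, unlike ceramide, carries a negative charge. I can therefore deliver it like a plasmid, with cationic FuGENE HD, probably because the resulting positive complexes stick to cells. Albumin may deliver only a quarter to a third as much. I must also change what I harvest, since the labeled products are mostly exported and a cell extract would understate turnover.

Microglia can be loaded this way, but their gain is unmeasured. I will first run a pilot alongside albumin, varying complexing time, serum and reagent ratio, and reading viability and cell-associated NBD-sulfatide per milligram of protein. I won't assume that another transfection reagent would do as well.

My starting procedure for each subconfluent dish is as follows.

1. I dissolve 5 nmol of dried NBD-sulfatide in 1.5 µL methanol and combine it with 1.5 µL FuGENE HD.
2. I add this to phenol red-free medium and leave the cells for 6 hours at 37 °C.
3. I wash them, give them fresh medium for 18 hours, and save that medium.
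4. I apply it to a conditioned C18 column, rinse with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and dry the eluate.
5. I redissolve it and develop a thin-layer plate in chloroform/methanol/acetic acid (190:9:1), with NBD-labeled sulfatide, galactosylceramide and fatty acid as standards.
6. I scan at about 473 nm excitation and 537 nm emission.

Lipid stuck to the surface would count as uptake in an extract, so I will look for perinuclear vesicles under the microscope. I cannot call all internal label lysosomal, because some can reach the Golgi in about four hours.

Finally, knockout microglia can release fatty acid, apparently by direct deacylation. I need to look for galactosylceramide before crediting any turnover to arylsulfatase A.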